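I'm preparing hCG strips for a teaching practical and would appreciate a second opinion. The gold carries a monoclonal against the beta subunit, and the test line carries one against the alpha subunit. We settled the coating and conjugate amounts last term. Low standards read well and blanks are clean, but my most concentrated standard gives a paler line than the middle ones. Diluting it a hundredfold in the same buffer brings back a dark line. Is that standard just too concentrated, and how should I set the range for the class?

Yes, this looks like the classical high-dose hook. At very high concentrations, unlabeled hCG occupies the capture sites while also saturating the conjugate, so fewer complete sandwiches form.

A pale line can have another cause when both antibodies recognize the same or overlapping epitopes. Excess detector may then hide the capture sites, especially in weak samples. Reports on that are mixed, and it is checked by varying antibody loading and conjugate amount at fixed antigen. Your antibodies bind different subunits, so they are not competing for one site. Keep the conjugate recipe you established.

Prepare a serial dilution of the top standard in your usual buffer. Run each level and a blank in triplicate, with constant volume and reading time. Plot intensity against concentration, and choose a class range that sits clearly above the blank and below the plateau.

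Have students run unknowns both neat and diluted. If dilution darkens the line, they should dilute further until successive readings fall within the range and agree after multiplying by the dilution factor.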